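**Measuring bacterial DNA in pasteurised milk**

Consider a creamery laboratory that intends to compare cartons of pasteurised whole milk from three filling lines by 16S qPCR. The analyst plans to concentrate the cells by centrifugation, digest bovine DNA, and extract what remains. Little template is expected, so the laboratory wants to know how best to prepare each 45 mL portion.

Centrifuging milk brings down casein as well as cells. EDTA disperses casein micelles by capturing the calcium that binds them. In raw cow's milk undergoing host depletion, dosing the whole sample lowers 16S Ct by almost two cycles compared with briefly treating the pellet with a little EDTA. For pasteurised milk, that benefit is unconfirmed, but the same recipe is the sensible starting point. The analyst should therefore blend every 45 mL portion, from all three lines, with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE before centrifuging.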